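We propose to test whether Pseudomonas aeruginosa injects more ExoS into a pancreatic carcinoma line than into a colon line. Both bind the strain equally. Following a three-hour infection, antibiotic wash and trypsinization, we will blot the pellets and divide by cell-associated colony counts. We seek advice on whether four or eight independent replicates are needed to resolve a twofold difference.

Before choosing a number, ask whether the measured quantity has only one source. When two processes feed a signal, replication sharpens their sum and leaves the bias intact. Weighing cells as they enter mitosis has this difficulty: swelling, possibly through ion uptake, adds mass that looks like biosynthesis, however many cells are weighed.

Your second source is ExoS contained in or secreted by internalized bacteria, which trypsin also spares. Eight replicates could yield a convincing difference in "injection" that probably owes much to uptake, if one line engulfs more. Colony counts cannot rescue this, since they combine inside and outside bacteria.

Equally binding lines can differ severalfold in internalization, and the band can follow it, though the evidence is limited and correlative. Budget first for chamber slides beside each pilot blot, with the same medium, dose and duration. Label external bacteria before fixing and permeabilizing, then label all bacteria in a second color. Count the two populations in about 150 cells per condition across experiments. If uptake is similar, set the replicate number from the pilot's scatter. If effector follows uptake, seek conditions that equalize uptake and see whether the bands converge before paying for more blots.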